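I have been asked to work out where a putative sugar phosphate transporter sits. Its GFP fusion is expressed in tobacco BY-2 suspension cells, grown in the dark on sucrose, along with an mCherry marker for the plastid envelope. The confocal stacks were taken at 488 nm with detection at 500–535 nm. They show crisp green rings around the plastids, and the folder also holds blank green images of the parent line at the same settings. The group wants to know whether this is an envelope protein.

Green rings would give me pause in photosynthetic cells, because chloroplast autofluorescence can outline the organelle at these settings. There I would need lifetime or spectral evidence that the outline was GFP. But dark-grown BY-2 cells have nongreen plastids and no chloroplasts, so that source is absent, as the blank parent line also indicates. I can read the rings as GFP and proceed normally. I will check channel bleed-through, draw intensity profiles across the plastids, and compare the green and mCherry peaks. If they coincide, I will report that the images support envelope localization.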